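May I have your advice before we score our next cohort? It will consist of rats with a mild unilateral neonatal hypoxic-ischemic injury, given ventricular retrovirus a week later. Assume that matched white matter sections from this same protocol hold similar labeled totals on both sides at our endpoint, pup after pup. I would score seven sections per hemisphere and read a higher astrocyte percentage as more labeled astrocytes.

On that assumption, your plan is sound. Percentages mislead when the injured side has a smaller labeled population, as it does in rats injured at P6 and injected at P8, and that is when extra tissue is worth trying. Your endpoint totals match in the very region you will score. The astrocyte count ratio equals the ratio of totals times the ratio of fractions, and your first term is about one. Score seven sections on each side, list the totals, and treat a reliably higher percentage as more labeled astrocytes.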